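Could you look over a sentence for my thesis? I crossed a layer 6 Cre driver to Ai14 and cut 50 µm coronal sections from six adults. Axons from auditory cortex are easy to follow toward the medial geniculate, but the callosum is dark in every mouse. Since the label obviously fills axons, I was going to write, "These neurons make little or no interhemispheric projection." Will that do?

Your pictures come from a fairly weak label that becomes conspicuous where axons pack together. Isolated callosal fibers could stay invisible beside a glowing thalamic bundle, and all six mice share that limitation. With both hemispheres red, you also cannot recognize arriving branches.

I would put a strong Cre-dependent green virus into one auditory cortex. Try 200 nL of AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression. Cover several auditory fields across animals and make some injections large, since a small negative injection says little. Verify that green somata are tdTomato-positive, in layer 6 and on the injected side only.

Then image consecutive sections through the callosum and the opposite cortex, beginning at the mirror-image site. Branches there count even without a visible crossing.

Meanwhile, write, "No callosal axons were detected with Ai14, which does not exclude a contralateral projection." Nobody knows how often reporters miss pathways, so yours may truly be absent. If the virus also shows nothing, list the sites and injection sizes, and seek confirmation by single-axon reconstruction.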